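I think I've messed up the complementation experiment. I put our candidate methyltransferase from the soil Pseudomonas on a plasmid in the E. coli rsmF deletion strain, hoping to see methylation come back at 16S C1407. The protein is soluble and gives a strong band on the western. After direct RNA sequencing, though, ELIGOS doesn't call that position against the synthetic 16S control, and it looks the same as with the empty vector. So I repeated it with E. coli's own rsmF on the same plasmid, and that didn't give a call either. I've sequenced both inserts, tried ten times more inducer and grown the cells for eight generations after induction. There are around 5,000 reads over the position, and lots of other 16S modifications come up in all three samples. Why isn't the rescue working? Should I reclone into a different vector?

Don't reclone yet, because the rescue may well be working. With RNA002, ELIGOS normally misses m5C1407 even in wild-type E. coli, because it causes too little basecalling error, even with 5,000 reads. Getting no call with E. coli's own enzyme points to the assay, and your other calls may simply be easier sites.

This varies between labs and kits, so check by processing the wild-type parent identically. If it also lacks the call, your nanopore result says nothing about rescue. RsmB's m5C967 is normally missed too, but cannot stand in for C1407, since the same modification can be visible at one site and invisible at another.

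Then I would run targeted bisulfite sequencing on your remaining RNA, adding the wild-type parent. Treat with DNase, convert with an RNA bisulfite kit, reverse transcribe and amplify 100 to 200 bases around C1407 with primers designed for converted sequence. Sanger sequencing should reveal a strong rescue. Denature thoroughly and check that neighbouring cytosines convert, ignoring the modified C1402.

Wild type should retain C at 1407 and empty vector should read T. If so:

- Retention with both inserts means your candidate complements.
- Retention with only E. coli rsmF suggests the candidate has another target or works poorly on E. coli ribosomes. Try untagged protein at 25 to 30 °C.
- Retention with neither makes the construct worth revisiting, starting with any tag.

If bisulfite is ambiguous, use mass spectrometry of an RNase T1 fragment covering C1407.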